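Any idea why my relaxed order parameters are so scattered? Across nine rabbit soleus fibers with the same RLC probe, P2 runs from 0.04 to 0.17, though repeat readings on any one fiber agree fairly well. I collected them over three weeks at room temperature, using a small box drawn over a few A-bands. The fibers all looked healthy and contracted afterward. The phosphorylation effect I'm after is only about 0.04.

My best bet is that the fibers really were in different relaxed states, with temperature the first suspect. Good repeat readings argue against measurement noise, and normal contraction doesn't guarantee the same resting structure. I'd check these in order:

1. Temperature strongly affects relaxed head order in mammalian muscle, and rooms can drift several degrees over three weeks. Measure beside the fiber and hold it within 0.5 °C, somewhere around 25 to 30 °C.

2. Sarcomere length and lattice spacing both affect head orientation. Set one length, say 2.4 µm, and consider 5% dextran T500 to restore spacing.

3. A small box may capture local tilt or uneven exchange. Average five or more larger regions at a fixed depth, correcting for fiber angle and background.

4. Fibers may differ in storage age, exchange level or starting phosphorylation. Use a narrow age window and fresh ATP solutions, and check offcuts on a Phos-tag gel.

5. Polarization calibration can drift. Measure a free dye solution each session, which should give P2 near zero.

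Start by plotting your nine values against date, brightness and sarcomere length from the saved images, then move the box around within each fiber. If that reproduces much of the spread, sampling is the problem. Otherwise, run three or four fibers on one day at controlled temperature. Tight agreement points to day effects or storage, while continued scatter points to the fibers or exchange.

Above all, measure phosphorylation within each fiber, imaging the same regions before and after MLCK treatment in identical relaxing solution. Include a sham with calcium and calmodulin but no kinase, and confirm that your labeled RLC gets phosphorylated. Your range suggests an SD near 0.04, requiring roughly 17 fibers per group unpaired. If paired differences have an SD of 0.02, five or six fibers should do.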